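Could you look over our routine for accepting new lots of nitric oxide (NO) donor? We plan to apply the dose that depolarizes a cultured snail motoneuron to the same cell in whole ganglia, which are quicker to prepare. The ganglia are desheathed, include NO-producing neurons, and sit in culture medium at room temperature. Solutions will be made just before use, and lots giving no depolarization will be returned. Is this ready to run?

Most people would worry about the donor decaying in solution, but you are making it fresh. My concern is that you are testing a substance on something that makes it. A target already supplied from its surroundings has little response left to give, so the untreated state is really a treated one. Pharmacologists suspect something similar when serum contains an enzyme's lipid product, possibly making the enzyme seem unimportant when they inhibit it.

Your supplier would be the neighboring neurons, and you could end up returning perfectly good donor.

A ganglion's own NO can saturate the response to a dose that works in culture, without any opposing synaptic input. So first incubate some ganglia for one to two hours in 1 mM L-NAME plus 100 µM 7-nitroindazole to suppress NO synthase, and others in vehicle. Give both your usual dose from a trusted lot. If the depolarization returns with the inhibitors, make that incubation part of every acceptance test.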